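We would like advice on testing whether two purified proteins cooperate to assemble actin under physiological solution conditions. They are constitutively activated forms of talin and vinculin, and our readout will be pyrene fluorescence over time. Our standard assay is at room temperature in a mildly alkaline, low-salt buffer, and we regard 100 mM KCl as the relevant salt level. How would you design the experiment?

The usual approach is to add KCl and leave everything else fixed, which can make a working pair look inactive. At 20 °C and pH 7.8, these proteins nucleate well in 25 mM KCl and no longer do so at 75 mM. At 37 °C and pH 7.0, however, they give strong stimulation in 100 mM.

Your main experiment should therefore move temperature, pH and salt at once. Use 5 mM Tris, 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT at 37 °C. Titrate to pH 7.0 after warming, because heat lowers the pH of Tris. Alongside it, verify activity in 25 mM KCl at 20 °C and pH 7.8.

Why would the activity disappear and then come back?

Salt might screen electrostatic contacts among the three proteins, or it might act on actin itself. Neither explanation is settled. The reason for the return is unknown, including whether it requires warmth, lower pH or both. It does return, and changing both works without that knowledge.

In each condition, measure the maximum rate for actin only, actin plus talin, actin plus vinculin and the full mixture. The cell-like set needs its own baseline because actin assembles faster there unaided.

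If everything is negative, examine the proteins first. Talin must be released from autoinhibition and expose at least one vinculin-binding site, and vinculin must have both head-tail contacts disrupted.

Follow a warm positive with TIRF filament counts before calling it nucleation, since elongation or fragmentation could contribute. Assay barbed-end capping separately, as it survives 100 mM KCl. Before arguing for a cellular role, add profilin, which leaves only a small part of the stimulation.

Adopt the warm condition if you see activity there. If only the control responds, report detection in low salt only.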